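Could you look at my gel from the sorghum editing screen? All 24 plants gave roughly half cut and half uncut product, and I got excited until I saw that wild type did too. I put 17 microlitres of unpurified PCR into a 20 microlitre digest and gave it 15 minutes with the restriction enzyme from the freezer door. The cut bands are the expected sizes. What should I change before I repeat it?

Going by your description, this is an incomplete digest, so the plants can't be scored yet. The expected band sizes show that the site is there, but 17 microlitres of PCR mix leaves the enzyme in poor buffer with too much DNA and too little time.

1. Purify the product and digest about 200 ng in 20 microlitres with the recommended buffer. Alternatively, use 5 microlitres of unpurified PCR in 30.
2. Add 5 to 10 units of enzyme, keeping it below a tenth of the volume, and incubate for one to two hours at its specified temperature.
3. Try wild type alone first, comparing the old tube with a fresh one if available, since freezer doors warm repeatedly. Store the good tube at the back.
4. Repeat all 24 once wild type cuts completely, with digested and undigested wild type on the same gel.

If wild type still stays half cut, spike in a plasmid carrying the site. An uncut plasmid points to the enzyme or conditions. If the plasmid cuts fully, sequence the resistant band, as your primers may also amplify a paralogue lacking the site and need redesigning.

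Sequence any plants that retain an uncut band under working conditions, including faint ones, which may be chimeras. Edits that miss the restriction site will still cut, so direct Sanger sequencing is a good fallback for only 24 plants.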